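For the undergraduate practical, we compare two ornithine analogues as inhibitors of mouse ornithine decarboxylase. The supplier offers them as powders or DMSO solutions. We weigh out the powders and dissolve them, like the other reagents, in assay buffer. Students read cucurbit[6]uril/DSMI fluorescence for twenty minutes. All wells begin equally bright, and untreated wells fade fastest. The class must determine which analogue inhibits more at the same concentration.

The fading occurs as newly made putrescine replaces DSMI in cucurbit[6]uril. DMSO at ordinary vehicle levels also dislodges the dye and masks activity, but our buffer stocks contain none, so the standard analysis applies.

1. Check each analogue's enzyme-free wells for normal brightness and putrescine response, since test compounds can bind the host.

2. Fit the initial slopes directly, because they track product formation.

3. Express each as a fraction of the untreated slope to obtain remaining activity. The smaller fraction identifies the stronger inhibitor under these conditions.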